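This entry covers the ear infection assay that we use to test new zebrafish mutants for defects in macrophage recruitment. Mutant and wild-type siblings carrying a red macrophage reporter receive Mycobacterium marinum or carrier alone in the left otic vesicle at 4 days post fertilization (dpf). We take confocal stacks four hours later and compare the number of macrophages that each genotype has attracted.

1. Image the vesicle and its surroundings. At 4 dpf, macrophages enter less readily and gather outside, so interior counts can hide defects.
2. Fix a surrounding band in a wild-type pilot, ending where infected and mock macrophage densities meet. The evidence is qualitative, and no width is validated.
3. Record interior and band counts separately, then add them, because both contain recruited cells.
4. Subtract each genotype's mean mock total from its mean infected total to remove resident and wound-attracted cells.
5. For an interior-only count, inject at 3 dpf, when macrophages enter more readily.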